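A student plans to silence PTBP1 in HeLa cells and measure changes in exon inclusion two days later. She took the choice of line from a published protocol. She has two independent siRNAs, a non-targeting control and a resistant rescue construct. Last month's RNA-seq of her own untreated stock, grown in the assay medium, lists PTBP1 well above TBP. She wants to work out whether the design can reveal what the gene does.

Sequencing reads sample the transcripts present, so length-adjusted read share tracks abundance. If baseline abundance is A and an siRNA removes a fraction f, the loss is f × A. Relative qPCR reports only 1 − f, because A cancels. A published knockdown can therefore look convincing when A is nearly zero, as is likely when unrelated control samples consistently fall below one part per million.

Here A is already known to be substantial, since PTBP1 exceeds the modestly expressed TBP in her own cells under assay conditions. She should transfect as planned, confirming protein loss, siRNA agreement and rescue.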